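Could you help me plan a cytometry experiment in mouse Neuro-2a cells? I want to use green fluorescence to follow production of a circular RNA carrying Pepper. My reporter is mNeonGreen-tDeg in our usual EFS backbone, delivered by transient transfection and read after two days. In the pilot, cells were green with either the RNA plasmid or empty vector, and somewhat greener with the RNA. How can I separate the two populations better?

A tDeg reporter stays dark only while the cell destroys unbound protein about as fast as it makes it. Your green empty-vector cells suggest that synthesis is winning, so adjust expression first. More Pepper cannot darken a control that contains none.

Move the reporter under UbC and the weaker miniCMV, keeping EFS for comparison. Transfect each with and without Pepper, holding Pepper expression comparable, and read at your two-day time point. Divide mean fluorescence with Pepper by the mean without it, and state whether you subtracted autofluorescence, which raises the ratio. Keep the highest ratio that comes with a nearly dark control and usable signal, since too little expression also costs you contrast.

In transient HEK293T work, expect roughly twofold activation from EFS, tenfold from UbC and sixfold from miniCMV. That guidance rests on limited evidence with a four-copy reporter at 24 hours, so your cells, single fluorescent protein and later readout may shift the winner.

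If the background persists, verify the construct and compare it with an untagged reporter under the same promoter. A working degron should remove around nine-tenths of the fluorescence.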